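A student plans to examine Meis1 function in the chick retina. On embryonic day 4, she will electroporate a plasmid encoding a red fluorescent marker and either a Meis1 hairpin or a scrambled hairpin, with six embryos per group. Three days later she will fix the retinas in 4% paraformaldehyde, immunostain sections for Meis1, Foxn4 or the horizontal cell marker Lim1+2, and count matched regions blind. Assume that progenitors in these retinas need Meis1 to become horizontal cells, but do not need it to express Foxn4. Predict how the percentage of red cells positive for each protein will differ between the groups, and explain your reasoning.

The red marker identifies cells that received the plasmid and their descendants, so the question is what those cells become once Meis1 falls. On your assumption, they can still express Foxn4 but cannot complete the route to a horizontal cell. Meis1 would then act downstream of Foxn4 or in parallel with it.

The main risk is timing. Horizontal cells are born early, and some will already be committed by day 4 or before the hairpin has depleted existing protein. To erase the difference, nearly all the red horizontal cells would have to pass their Meis1-dependent step before knockdown took effect. However, electroporation mainly labels progenitors at the ventricular surface, and horizontal cell production continues beyond day 4. I would therefore expect some cells to escape, making the reduction partial. By day 7, Lim1 should be readily detectable in the controls, although it marks only the axon-bearing subset of horizontal cells.

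The Foxn4 percentage could also shift indirectly, because Foxn4 is expressed transiently in progenitors. Blocked cells might linger in that state, or reduced proliferation might shrink the progenitor pool. Horizontal cells are a small minority, so redirecting them should move the Foxn4 figure only slightly. A large shift would require a broader effect on progenitor maintenance, which your assumption does not imply.

Compared with the scrambled group, she should find a markedly lower percentage of red cells positive for Meis1, about the same percentage positive for Foxn4, and a lower, though probably not zero, percentage positive for Lim1+2. The Meis1 drop confirms knockdown, the preserved Foxn4 reflects its independence from Meis1, and the Lim1+2 drop reflects the failure to make horizontal cells. Neighbouring non-red cells should look much the same in both groups.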